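When two users depend on one fixed supply, strengthening either can make the other look feeble.

In proteomics, each measured spectrum is awarded to the best-scoring sequence in a database. Padding the database with doubtful predictions can reduce correct identifications, because wrong sequences of the same mass win spectra that belong to real peptides.

Similarly, cells engineered to make the transporter SLC7A11 tend to import less cystine than cells with equal natural amounts. The added protein probably competes with other transporters for an escort to the cell surface. In neither case does a low reading mean that the molecule is missing.

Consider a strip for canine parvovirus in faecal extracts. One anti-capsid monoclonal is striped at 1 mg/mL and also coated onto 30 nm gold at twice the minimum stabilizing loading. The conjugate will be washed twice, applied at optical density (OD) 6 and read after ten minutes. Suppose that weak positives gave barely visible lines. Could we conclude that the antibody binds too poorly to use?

Detector and test line need the same sites, and the detector reaches them first. An early, plentiful user can leave little for a later one. Capsid epitopes correspond to the spectra or the escort, and the test line to the user left short. Covered virus would flow past, and a good antibody might be discarded. Neither washing nor the capsid's repeated epitopes guarantees protection.

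The conclusion is therefore premature. Raising antibody per particle or conjugate per strip can weaken a same-antibody line, probably by masking. Laboratories differ, however: some strips peak near OD 0.5, while others improve until background intervenes at OD 4–6. Cross 0.5, 1, 1.5 and 2 times the minimum loading with OD 0.5–8 at fixed volume, running weak positives and blanks in duplicate. Judge the antibody at the strongest stable condition with clean blanks.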